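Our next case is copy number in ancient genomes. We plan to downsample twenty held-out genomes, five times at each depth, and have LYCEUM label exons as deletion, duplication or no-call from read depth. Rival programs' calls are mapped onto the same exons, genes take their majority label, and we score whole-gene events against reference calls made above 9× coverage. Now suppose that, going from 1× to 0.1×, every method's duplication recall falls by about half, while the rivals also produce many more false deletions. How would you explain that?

The obvious reading is that we are running out of reads. As a rough illustration, a 200-base exon covered by 50-base ancient fragments receives about four reads at 1×, but only 0.4 at 0.1×. Even with perfectly random sampling, about two thirds of such exons will then be empty, and uneven preservation makes this worse. One extra copy raises the expected count from just 0.4 to 0.6, so even after pooling several exons we often cannot distinguish a duplication from normal sampling variation. Every method faces that loss of information. Meanwhile, a run of empty exons looks like missing DNA, and a caller that makes too little allowance for sparse coverage will report a deletion.

We might wonder whether majority voting creates the pattern by hiding conflicting calls within genes. For that to explain it, many genes would need to be closely split between deletion and duplication, so that the vote settled their labels almost arbitrarily. But depth-based callers generally join neighbouring exons into segments, and sparse data mainly turn weak gains into no-calls or produce stretches of apparent loss. Neither requires a close contest between opposite labels. We are also scoring whole-gene events, for which the exons should share one true state, and applying the same rule to every method at both depths. Voting may tip a few borderline genes, but it is an implausible source of halved recall or of excess deletions confined to the rivals.

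The coverage explanation therefore holds. At 0.1×, all the methods miss more duplications because the modest excess of reads is lost in counting noise. The rivals additionally mistake unsampled sequence for deleted sequence, whereas LYCEUM is better at withholding a deletion call when reads are merely scarce. That spares us false deletions, although it cannot restore the evidence for duplications that downsampling removed.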